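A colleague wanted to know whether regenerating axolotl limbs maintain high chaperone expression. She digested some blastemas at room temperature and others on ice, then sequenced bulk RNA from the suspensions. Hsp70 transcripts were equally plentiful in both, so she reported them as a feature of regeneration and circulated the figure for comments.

Her conclusion is premature, because chilled cells can also transcribe heat shock genes, and a shared response cancels out of the comparison. She should digest for 30 minutes with 10 mM 4-thiouridine, shielded from light, then alkylate the RNA with iodoacetamide and sequence it. For each gene, T-to-C conversions divided by reference T bases sequenced measures new synthesis. An unlabeled digest gives the background, and intact animals labeled equally long, with blastemas homogenized directly, give normal turnover. Strong labeling confined to digested tissue implicates the preparation. Until then, the transcripts' origin remains unresolved.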